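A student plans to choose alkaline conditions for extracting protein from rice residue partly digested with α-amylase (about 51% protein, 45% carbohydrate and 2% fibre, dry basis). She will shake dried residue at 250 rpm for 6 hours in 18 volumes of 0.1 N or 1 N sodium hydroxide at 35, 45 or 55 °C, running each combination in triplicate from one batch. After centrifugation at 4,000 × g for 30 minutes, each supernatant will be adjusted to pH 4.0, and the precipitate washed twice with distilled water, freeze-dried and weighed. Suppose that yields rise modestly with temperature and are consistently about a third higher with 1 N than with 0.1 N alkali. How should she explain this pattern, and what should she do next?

Rice protein is mostly glutelin, which dissolves poorly after heating and drying. Warmth and stronger alkali loosen its aggregates, break disulfide bonds and promote deamidation, so better protein extraction is plausible. However, the measurement is precipitate mass, and nearly half the starting material is carbohydrate.

The main risk is that this carbohydrate follows the protein. Short dextrins would stay soluble at pH 4 and wash away, but partial digestion also leaves longer chains and retrograded or lipid-complexed starch. These disperse much more fully in 1 N than in 0.1 N alkali, and can reassociate or become trapped in the curd on acidification. Water washes would not reliably remove them. As a rough illustration, if 100 g of residue gives 30 g of precipitate at 0.1 N, the extra third is 10 g. Less than a quarter of the available carbohydrate could supply all of that, which is quite plausible. Neutralisation also produces nearly molar salt, although two generous washes should leave only a small contribution.

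A second risk is damage. Six hours in 1 N alkali, particularly at 55 °C, promotes hydrolysis, racemisation and lysinoalanine formation. Small peptides escape acid precipitation, so a heavier pellet could contain no more protein, and protein of poorer quality.

She should therefore report that 1 N alkali gives more acid-precipitable solids, probably at lower purity because of accompanying starch. Whether it also recovers more protein cannot be decided by weighing. She should measure nitrogen by Kjeldahl or combustion, total starch and ash in each precipitate, then calculate protein recovery as precipitate mass times protein fraction, divided by the protein supplied. If purity fell from 80% to 60%, for example, the whole gain would vanish. She should favour 0.1 N unless 1 N gives clearly better protein recovery with acceptable purity and damage.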